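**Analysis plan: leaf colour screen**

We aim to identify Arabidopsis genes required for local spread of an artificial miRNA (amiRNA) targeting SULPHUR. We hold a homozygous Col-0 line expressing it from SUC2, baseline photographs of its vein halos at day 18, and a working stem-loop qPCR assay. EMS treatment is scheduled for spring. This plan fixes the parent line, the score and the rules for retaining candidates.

**Parent.** We will build an ATML1-driven line, whose epidermal amiRNA must traverse secondary plasmodesmata to bleach mesophyll. Our existing line could conceal defects, because primary plasmodesmata and phloem delivery help sustain its halos.

**Score.** We will divide chlorotic area by rosette area and select partial, blade-wide regreening relative to the parent.

**Retention.** We will favour plants whose epidermal SULPHUR mRNA remains silenced. Reduced amiRNA alone will not trigger rejection, since it can accompany poor movement. Such candidates will advance if their mesophyll/epidermis amiRNA ratio falls below the parental value.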